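When does a borrowed number stop being useful? Geneticists may assume that slow-growing bacteria copy DNA as fast as other species. Copying is probably slow too, leaving many chromosomes half finished, so one gene near the starting point can look duplicated.

Sequencers may forecast their yield of bird-virus reads from a culture-adapted strain. Field isolates give far fewer, possibly because they contain less virus amid the host material. Both forecasts inherit the properties of their source.

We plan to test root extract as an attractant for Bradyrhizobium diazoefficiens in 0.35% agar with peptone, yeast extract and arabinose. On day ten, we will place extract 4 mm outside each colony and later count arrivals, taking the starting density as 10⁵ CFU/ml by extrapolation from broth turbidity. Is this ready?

The baseline is imported, and imported values conceal whatever differs in the new case.

| Source | Applied to | Error |
|---|---|---|
| Other species | Slow grower | Extra copy inferred |
| Adapted strain | Field isolate | Yield overstated |
| Broth | Soft agar | Residents counted as arrivals |

Haze and advance swimmers probably explain the last, which could make an inert extract seem attractive.

The plan needs a measured baseline. Clear agar at 4 mm already holds about 10⁷ CFU/ml, a hundred times the assumption, and gaps between colonies hold about 10⁸. Count matching sites before adding extract, and include solvent-only sites. Suspend 100 µl of agar in 900 µl of diluent, then plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶.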